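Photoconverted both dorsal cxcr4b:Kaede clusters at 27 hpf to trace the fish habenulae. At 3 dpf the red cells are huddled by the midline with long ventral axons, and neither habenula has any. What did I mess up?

Your conversion probably worked, but on pineal projection neurons. At 27 hpf, the obvious paired cxcr4b clusters can be these early neurons at the edges of the pineal, which stay near the midline and send axons ventrally in the dorsoventral diencephalic tract. Habenular expression is barely starting then, so the cells you wanted would have had little or no Kaede to convert.

To check, image your existing larvae and follow the red axons. Pineal axons descend towards the postoptic tract, whereas habenular axons run caudally in the fasciculus retroflexus to the interpeduncular nucleus. An otx5 in situ will show whether the cell bodies lie within or against the pineal, but take live stacks first because processing can destroy the red signal. Dilution by division could also leave the habenulae unlabelled, though it wouldn't explain those midline neurons. Check that the habenulae are green as well. If they never are between 36 and 72 hpf, your transgene may lack that part of the expression pattern.

Next time, convert separate groups at about 32, 36 and 44 hpf, with five to ten embryos each. Mount dorsal up, find the pineal, and aim for the newer green cells anterolateral and slightly ventral to it, avoiding the parapineal on the left. Use a small region and brief, low-power 405 nm scans, then take a stack immediately, since cells above and below the focus also convert. Leave one side unconverted as a control, keep the fish dark, and image at 48 hpf as well as 3 dpf to catch any fading.

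You can also turn your first experiment into a targeting aid. Convert at 27 hpf again and reimage at 36 hpf, when the early neurons will contain red and the newly expressing cells will be green only. If you need to label habenular progenitors as early as 27 hpf, inject Kaede mRNA and convert small patches by position, using dbx1b expression as your map.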